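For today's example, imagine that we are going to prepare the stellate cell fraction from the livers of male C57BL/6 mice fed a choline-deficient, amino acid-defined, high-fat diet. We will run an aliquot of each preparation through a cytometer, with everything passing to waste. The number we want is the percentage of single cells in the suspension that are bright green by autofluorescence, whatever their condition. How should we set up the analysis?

You may remember that side scatter needs care when we sort these cells to obtain intact, droplet-bearing ones. The highest-scatter events mostly yield opaque cells with fluorescence spread through the cytoplasm, and the medium band gives about twice the proportion of intact cells. For that purpose, we cap scatter and check a pilot sort under the microscope.

Now look at what today's question asks. We want every green cell, whatever its condition, and we are collecting nothing. Opaque cells and intact cells are both bright green, so both belong in our numerator. A cap would remove cells that we have been asked to count and make the answer too low. The ordinary analysis is the correct one.

First, dissociate the liver, run the gradient and acquire the sample on the same day. Handle every preparation alike so that the percentages are comparable.

Second, exclude small debris and gate singlets. Make sure that your cell gate includes the very granular events, even those that pile up at the top of the scatter axis.

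Third, excite at 488 nm and read green fluorescence through a 513/26 filter or your instrument's nearest equivalent. Place the boundary between the dim cells and the bright population, and hold the settings constant across samples.

Fourth, divide the number of bright singlets by the total number of singlets and multiply by one hundred. If you were to count 4,000 bright cells among 20,000, your answer would be 20%. Remember that this describes the suspension you prepared, since the gradient has already selected among the liver's cells.

You have no need here for a pilot sort or for scoring droplets, because neither would change which cells qualify. Count the whole bright population across the full range of side scatter, and report that percentage.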